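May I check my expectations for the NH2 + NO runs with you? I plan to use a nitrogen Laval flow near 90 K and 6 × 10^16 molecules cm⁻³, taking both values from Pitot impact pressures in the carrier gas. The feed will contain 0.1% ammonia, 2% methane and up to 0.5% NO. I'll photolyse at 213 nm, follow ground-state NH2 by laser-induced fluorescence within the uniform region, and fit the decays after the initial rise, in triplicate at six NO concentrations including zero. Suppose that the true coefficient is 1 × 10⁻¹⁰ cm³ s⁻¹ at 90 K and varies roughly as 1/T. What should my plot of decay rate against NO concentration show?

Let's start with what differs between calibration and measurement. We characterize the flow in nitrogen, then run it with 2% methane. Any resulting density error would scale every NO concentration and enter the slope, so the zero-NO point would not cancel it.

How large is that error? Nitrogen has a heat capacity of about 3.5R, while methane has roughly 4–4.3R over this expansion, with its vibrations mostly frozen. Adding 2% moves the heat capacity ratio from 1.400 to about 1.398. That warms the flow by roughly half a kelvin to one kelvin and changes the density by around a percent or less. With a 1/T dependence, we would need about 10 K of warming to lower the coefficient by 10%. NO behaves much like nitrogen, and the ammonia is too dilute to shift the heat capacity appreciably.

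We should also consider vibrationally excited NH2 feeding the ground state during the decay. Methane at 1.2 × 10¹⁵ cm⁻³ helps relax it, and we fit after the rise. Moving the start of the fit later at the highest NO will show whether any residual feeding matters.

We should therefore see a straight line with a slope close to 1 × 10⁻¹⁰ cm³ s⁻¹. Our highest NO concentration is 3 × 10¹⁴ cm⁻³, so its decay rate should lie about 30,000 s⁻¹ above the intercept, giving a lifetime near 30 μs. Six evenly spaced concentrations would rise in steps of about 6,000 s⁻¹ from a positive intercept set by diffusion and background loss.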